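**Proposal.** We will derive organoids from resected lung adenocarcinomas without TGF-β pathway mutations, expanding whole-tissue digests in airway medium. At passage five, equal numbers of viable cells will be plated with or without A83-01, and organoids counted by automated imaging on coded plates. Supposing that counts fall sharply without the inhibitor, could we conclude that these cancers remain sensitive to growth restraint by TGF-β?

**Review.** Counting bias is the standard objection, and the coded, automated scoring answers it. My concern is that the response of a mixed population would be credited to one member, because it agrees with that member's genotype.

Growth in a supplement enriches the cells that profit from it. Taking it away later may simply reveal which cells were enriched. Here those could be normal airway cells, in which case you would overstate the cancer's dependence and retain the ingredient that favours its competitor. The proposed result wouldn't distinguish these readings.

Adult renal carcinoma shows why this matters. Its mutations suggest a need for A83-01 and R-spondin1 and none for EGF. In practice the first two help normal kidney and the tumour generally needs the third, so one removes the pair and keeps EGF. With no explanation for that pattern, I can't say that lung follows it.

Please move the withdrawal to the first plating, extend it to every factor, and run matched normal lung alongside. Normalise two-week counts to each sample's complete-medium control, and genotype what grows. If verified tumour organoids persist without A83-01 while normal ones decline, remove it from the derivation medium.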